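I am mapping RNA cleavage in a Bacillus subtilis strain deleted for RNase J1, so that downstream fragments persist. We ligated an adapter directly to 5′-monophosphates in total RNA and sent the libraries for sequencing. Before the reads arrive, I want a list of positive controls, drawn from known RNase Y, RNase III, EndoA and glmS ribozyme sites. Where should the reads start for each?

Two of your controls, EndoA and glmS, leave 5′-hydroxyls, which your adapter cannot join. In this strain, an unidentified activity removes two nucleotides from those ends, exposing a ligatable monophosphate.

Call the first nucleotide after each cut +1. List RNases Y and III at +1. List glmS and EndoA at +3, expecting little or nothing at +1, and allow for extra EndoA peaks farther downstream from repeated trimming. Checking only +1 would make good libraries seem to fail. A kinase-treated aliquot should also recover the original ends.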